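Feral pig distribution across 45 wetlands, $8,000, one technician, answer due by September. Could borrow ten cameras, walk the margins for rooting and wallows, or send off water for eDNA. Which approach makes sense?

Walk the margins. Pig sign is conspicuous, results are immediate, and one technician can cover all 45 wetlands.

Visit each twice, two to three weeks apart, searching a standard 500 m or 30 minutes of soft edge. Record fresh and old rooting, wallows, tracks and dung separately, with photos. Grade each find as certain or doubtful, since old rooting or deer wallows can pass for current pig activity, and map wetlands with only doubtful sign as unconfirmed. At three or four wetlands daily, that's roughly 25 to 30 days, so check wages and mileage fit. If they don't, revisit the blanks, the unconfirmed and a handful of positives. Avoid days just after heavy rain or rising water.

Borrow the cameras for two-week checks wherever sign is doubtful or cattle have churned the edge. Save eDNA for margins you can't walk, since replicated samples everywhere could consume most of your budget and still require a visit.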